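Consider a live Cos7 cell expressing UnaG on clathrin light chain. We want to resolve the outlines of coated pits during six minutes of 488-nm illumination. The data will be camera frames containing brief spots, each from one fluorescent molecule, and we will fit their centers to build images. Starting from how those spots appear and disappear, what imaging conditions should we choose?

Image with glucose oxidase, catalase and added bilirubin, even though the cell is alive. This follows from the way a spot forms.

A spot begins when empty UnaG binds bilirubin. For the isolated protein, the on-rate rises linearly with concentration, so k_on ≈ a[bilirubin]. The spot ends mainly when that bilirubin is photo-oxidized, and the off-rate rises linearly with intensity I, so k_off ≈ bI.

Photons arrive at a rate of roughly cI for an average time of 1/k_off. The count per spot is therefore N ≈ c/b. Ignoring background, position error scales as 1/√N. In this simple model, intensity cancels, and better precision requires a smaller b.

Scavenging oxygen reduces b about fivefold in isolated UnaG. Molecules in fixed cells are correspondingly brighter, though the factor for live cells is not established. Recovery needs only fresh bilirubin, and blinking persists. Keeping the dish aerated thus gives up photons needlessly.

Accordingly, prepare phenol-red-free, high-glucose DMEM with 75 mM HEPES at pH 8, 2% w/v glucose, 560 µg/mL glucose oxidase, 400 µg/mL catalase and 300–1000 nM bilirubin. Illuminate at about 300 W/cm², without ultraviolet light.

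Next, the fraction of molecules lit is k_on/(k_on + k_off), so longer flashes can crowd a pit. Look for overlap, and try reducing bilirubin first. This slows sampling, so for one-second images, tolerate the overlap and fit with high-density analysis. In live cells, recovery also slows with repeated cycling, so fewer late localizations need not mean less clathrin.

The equations do not predict cell health. Sustained light at this intensity stops unprotected Cos7 cells from moving, but in this medium they remain alive beyond 3 hours after exposures of up to 15 minutes. Why remains unresolved, and survival does not guarantee normal endocytosis. Monitor motility, shape and viability after your six minutes, against unilluminated cells in both this and ordinary medium. Unless that shows poor tolerance, image the pits in the scavenging medium with bilirubin.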